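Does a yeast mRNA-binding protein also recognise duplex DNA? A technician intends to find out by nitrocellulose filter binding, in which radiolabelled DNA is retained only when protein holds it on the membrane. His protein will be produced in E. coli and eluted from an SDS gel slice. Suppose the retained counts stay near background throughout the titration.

**1. Why is "no binding" premature?**

The protein may carry bacterial RNA. With coilin, such RNA outlasts SDS purification and obscures DNA binding in gel shifts. That isn't established for other proteins, but he should rule it out.

**2. What should he do?**

He should filter RNase-pretreated and mock-treated portions in parallel. An adjustable first recipe is 0.5 units of RNase A with 20 units of RNase T1 per 500 ng protein, for 30 minutes at 37°C. DNA with enzymes alone tests for retention by RNase A, while treated protein alone supplies a blank. The protein must stay soluble and show no RNA on stained agarose. After removal of digestion products, A260/280 should be roughly 0.5–0.7, though DNA raises it.

**3. Is that certain to work?**

The digest does clear visible RNA from human coilin, but some proteins precipitate or keep RNA. Anion exchange, or on-column 4–8 M urea with refolding, removes most RNA from certain others and is only worth a try for recovering DNA binding. He should recheck whatever he prepares and interpret counts solely from soluble, RNA-free protein.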